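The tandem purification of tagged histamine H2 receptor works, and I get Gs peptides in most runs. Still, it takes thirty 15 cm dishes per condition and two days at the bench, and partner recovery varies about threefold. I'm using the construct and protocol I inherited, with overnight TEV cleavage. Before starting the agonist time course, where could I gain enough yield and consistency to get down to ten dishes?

My best bet is the overnight TEV step, because partners dissociate in detergent while you wait. Cleave for one to two hours at 4 to 16 °C with about five times more protease. Better still, if either tag allows gentle competitive elution, use that step alone and finish in a day. With quantitative MS and an untagged control, the extra background is manageable.

Next, stabilize the complexes. Solubilize in 0.5 to 1% LMNG with a tenth as much cholesteryl hemisuccinate, and wash in 0.01% LMNG. Keep agonist in the buffers for stimulated samples. Apyrase at about 25 mU/mL stabilizes receptor-bound Gs, but allows coupling after lysis, so for the time course I would instead crosslink intact cells with 0.5 to 1 mM DSP and quench with Tris. DTT cleaves DSP, so omit it from the TEV buffer.

To locate the losses, split one ten-dish lysate between the old and shortened protocols, and blot equivalent fractions of the pellet, flow-throughs, spent beads and eluates for receptor and Gs. Receptor in the pellet means poor solubilization, in the flow-through poor capture, and on the beads incomplete cleavage or elution. Losing Gs alone means dissociation.

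Match confluence between runs and normalize partners to recovered receptor. If ten dishes still fall short, recloning with a Twin-Strep tag is worth the delay.

Also check where your inherited tag sits. A bulky C-terminal cassette can weaken signaling despite normal antagonist binding, probably by hindering Gs. H2 may tolerate it, but before the time course, compare full histamine cAMP curves with untagged receptor at similar expression. If potency is clearly lower, try the tag on the N-terminus and retest.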